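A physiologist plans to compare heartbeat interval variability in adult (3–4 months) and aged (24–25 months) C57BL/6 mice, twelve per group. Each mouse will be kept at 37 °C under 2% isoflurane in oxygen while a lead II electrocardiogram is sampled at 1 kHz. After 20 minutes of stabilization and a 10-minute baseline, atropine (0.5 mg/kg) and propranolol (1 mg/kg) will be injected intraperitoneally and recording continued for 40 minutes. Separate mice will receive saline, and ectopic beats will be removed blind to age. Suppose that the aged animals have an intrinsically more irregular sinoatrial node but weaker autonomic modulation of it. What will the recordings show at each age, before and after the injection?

Beat-to-beat variability combines the sinoatrial node's own irregularity with fluctuations imposed by autonomic nerves. Atropine and propranolol remove most of the neural contribution, leaving a recording dominated by the node. Adults have more modulation to lose and a steadier pacemaker underneath it.

Could isoflurane distort this comparison? At 2% it dampens autonomic reflexes and can slow the node, so variability and the response to blockade will probably be smaller than in awake mice. To overturn the pattern, however, it would have to abolish autonomic input or make the adult node as irregular as the aged one. Both ages receive the same anaesthetic at the same temperature, each mouse provides its own baseline, and saline controls reveal drift with time. Older mice will be somewhat more deeply anaesthetised, which could exaggerate their weak response but would not reverse it. The expected direction therefore holds, although the magnitudes apply to anaesthetised animals.

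Before injection, the two ages may look similar, or adults may be more variable if their stronger modulation outweighs the aged node's irregularity. The supposition does not fix that ranking. Saline should change little at either age. After blockade, heart rate will probably slow, and adult variability should fall clearly, while aged variability falls less or hardly changes. The aged mice should then have the more irregular intervals, revealing a pacemaker difference that autonomic input had partly concealed.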